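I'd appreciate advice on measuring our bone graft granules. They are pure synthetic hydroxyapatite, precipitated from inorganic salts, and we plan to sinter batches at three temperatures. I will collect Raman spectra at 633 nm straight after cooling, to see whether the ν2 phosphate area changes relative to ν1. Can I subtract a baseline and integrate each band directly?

Yes, direct integration is right for these granules. The time to be careful with ν2 is when you are quantifying mineral in whole bone. There, the organic matrix adds a shoulder at about 380–410 cm⁻¹, which has to be kept out of both the area and the baseline. Your material is pure synthetic hydroxyapatite, so it has no matrix and no such shoulder to remove. An extra fitted component would have nothing organic to describe, and trimming the window would only throw away phosphate.

Collect spectra from several granules per batch with the same acquisition settings. Overlay the batch averages and choose limits wide enough to contain each band at all three temperatures, since sintering can change band widths. Place the baseline points in the flat regions on either side.

Then integrate the full ν2 band and the ν1 peak near 960 cm⁻¹, and take their ratio for each granule. Keep the limits fixed, and judge the differences between temperatures against the variation among replicate batches.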